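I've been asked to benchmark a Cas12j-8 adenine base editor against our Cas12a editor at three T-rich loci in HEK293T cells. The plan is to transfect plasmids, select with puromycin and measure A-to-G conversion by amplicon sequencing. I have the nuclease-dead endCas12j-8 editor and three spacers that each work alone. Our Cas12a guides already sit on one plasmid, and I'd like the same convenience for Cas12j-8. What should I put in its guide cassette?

I should order a plain array, with one U6 promoter and only direct repeats between the three spacers.

My instinct was to add tRNAs or ribozymes. Purified Cas12j enzymes cut arrays into guides with their RuvC site, and that site is inactivated in my editor. But in transfected HEK293T cells, this editor edits three sites from an array without those additions. I would be making the cassette longer and more complicated before seeing any need.

These are my steps.

1. I'll confirm that our editor has the five activity-enhancing arginine substitutions of endCas12j-8. Versions without them often edit severalfold less, which would skew the benchmark.
2. I'll clone my three working spacers after U6, each preceded by a direct repeat.
3. I'll transfect the array alongside wells receiving a mixture of the same three single-guide plasmids, keeping editor DNA and total guide DNA equal.
4. After selection, I'll compare conversion at each target base. If the array is consistently lower at one, it is costing me efficiency there, and I mustn't count that against the protein when I compare it with Cas12a.

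Is this sure to work? I can expect editing at all three loci, because three spacers on a plasmid in drug-selected HEK293T cells is just where these arrays are known to function. What I can't assume is that the bare array gives up no efficiency at all. The version known to edit about as well as separate guides has one self-cleaving HDV ribozyme at the very end, still with only repeats between spacers. Editing stays efficient without it, but whether it stays equally efficient is unsettled.

I'll order the bare array today, and add that one terminal ribozyme if I want the final benchmark run with the layout known to match single guides.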